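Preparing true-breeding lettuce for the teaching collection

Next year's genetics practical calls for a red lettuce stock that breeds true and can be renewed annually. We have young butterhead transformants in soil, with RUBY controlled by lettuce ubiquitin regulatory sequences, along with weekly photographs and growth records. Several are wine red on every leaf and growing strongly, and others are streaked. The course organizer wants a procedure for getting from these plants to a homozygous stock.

Simply selfing the reddest plants could lose the lines. They may give only about 0–50 seeds each, despite strong growth and yellow pollen, apparently because they are male sterile. Securing offspring comes first.

1. Sow wild type immediately and again at intervals. Donors must be in bloom when the first transformant flowers.

2. Retain at least twice as many lines as the course needs, and keep streaked plants too. These usually set seed and can produce fully red descendants.

3. Wipe wild-type pollen onto the red plants' stigmas from the first day of flowering, because they remain usable as mothers. Tag the heads and harvest about two weeks afterward. Let other heads self, since only those can give homozygotes in this generation.

4. Ask whether paler plants would do. If so, start transformations with the Arabidopsis ubiquitin 10 promoter and pea RBCS terminator. This weaker cassette usually permits seed set and suits annual renewal better. Avoid 35S, which lettuce often silences.

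5. Tally filled seed before allocating trays. Even crossed lines tend to provide only tens of seedlings.

6. Find single-locus lines, which are simplest to fix. With k unlinked insertions, expect a pigmented proportion of 1 − (1/2)^k from crosses and 1 − (1/4)^k from selfing. About 40–50 crossed seedlings separate one locus from two. Include pink seedlings as carriers, note patchy ones separately as probably silenced, and genotype greens if there are too many.

7. Confirm homozygotes through their progeny, which should all inherit RUBY. For one harmless insertion, the chance that n red selfed offspring include no homozygote is (2/3)^n, or about 4% for eight.

8. Warn the organizer that the strong cassette may never yield a homozygous stock. Be ready to maintain hemizygotes by crossing and selecting red seedlings each generation.

9. Recheck survival and fertility in any other cultivar. Experience is limited, and deep red crisphead plants may die after transplanting.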